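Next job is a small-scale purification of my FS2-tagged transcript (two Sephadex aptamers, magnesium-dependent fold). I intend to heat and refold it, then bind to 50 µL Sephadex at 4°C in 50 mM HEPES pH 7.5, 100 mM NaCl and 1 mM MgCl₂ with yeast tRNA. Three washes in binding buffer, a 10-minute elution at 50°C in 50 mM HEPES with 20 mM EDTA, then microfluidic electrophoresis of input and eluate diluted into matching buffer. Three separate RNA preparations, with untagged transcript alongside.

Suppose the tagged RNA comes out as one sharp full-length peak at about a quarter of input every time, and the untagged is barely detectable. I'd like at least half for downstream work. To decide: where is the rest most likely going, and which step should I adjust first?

Your sharp peak argues against much degradation, and the untagged control shows that capture is specific. That leaves RNA that stayed on the beads or was lost before elution.

For elution alone to get you to half, the beads would have to retain at least as much as they release. That seems unlikely. Assuming 100 µL of eluent, you have 2 µmol of EDTA against roughly 0.05 µmol of magnesium in the bed, a fortyfold excess. At 50°C, a magnesium-dependent fold should open within seconds, and diffusion over bead-sized distances takes roughly a few minutes at most. Ten minutes should suffice, although a little eluate will remain between the beads.

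Capture has much less margin. Only correctly folded molecules bind, a large transcript may reach little beyond the bead surface, and each wash permits dissociation. For illustration, 40% capture followed by 15% loss in each of three washes gives your quarter, even with perfect elution.

Most of the rest is probably in the flow-through, with some in the washes, so I'd adjust binding first. Try two to four times as much Sephadex, with minimal free liquid and a longer incubation, and measure every fraction, correcting for volume. Also put the flow-through onto fresh beads. If it binds, capacity or contact was limiting. If it binds only after another refolding, optimise that step, trying about 5 mM magnesium, and pool successive captures to approach half. A second elution is a cheap check, but I'd expect little from it.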